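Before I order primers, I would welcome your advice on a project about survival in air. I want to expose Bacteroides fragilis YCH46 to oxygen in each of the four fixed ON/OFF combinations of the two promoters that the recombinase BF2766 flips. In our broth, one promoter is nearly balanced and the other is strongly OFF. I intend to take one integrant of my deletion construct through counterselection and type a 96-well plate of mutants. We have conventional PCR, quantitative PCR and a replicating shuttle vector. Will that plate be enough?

It could leave you with 96 copies of one type. Deleting BF2766 freezes both promoters in YCH46 and can return a single combination, even with one promoter nearly balanced beforehand.

Put your first effort into several independently constructed deletion lineages, and run orientation-specific PCR on a few mutants from each. If you find all four combinations, keep them. If the lineages differ but each is uniform, add lineages to collect the common combinations.

If they all match, or a rare combination is missing, put the recombinase back temporarily. This produces all four from a single YCH46 parent, although it has not been shown to beat the alternatives.

1. Introduce BF2766 into one confirmed mutant on your shuttle vector, which must replicate without integrating. Grow under selection so that flipping resumes.
2. Look for both orientations of each promoter by PCR. Should one be absent, the first thing to try is longer passage.
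3. Passage several separate cultures without antibiotic, plate them, and find the antibiotic-sensitive colonies. Losing the plasmid freezes the promoters again.
4. Type about 30 clones. If a combination is absent, use quantitative PCR on those cultures to measure the frequencies of its two orientations, and multiply them to approximate its frequency, p. You need ln(0.05)/ln(1 − p) independent clones for a 95% chance of finding it. That is about 30 when p is 10%, but about 600 when it is 0.5%.
5. Restreak your choices. Confirm that the plasmid and BF2766 are both gone and that the orientations survive passage unchanged.

If you cannot lose the plasmid, or one combination stays out of reach, try building it by allelic exchange.

Also measure transcripts from both loci in every strain. In YCH46, locking the OFF-biased promoter ON raises expression from the other ON locus by tens of times, but not the reverse. Use those measurements when you interpret survival, and order primers for both orientations of both promoters now.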